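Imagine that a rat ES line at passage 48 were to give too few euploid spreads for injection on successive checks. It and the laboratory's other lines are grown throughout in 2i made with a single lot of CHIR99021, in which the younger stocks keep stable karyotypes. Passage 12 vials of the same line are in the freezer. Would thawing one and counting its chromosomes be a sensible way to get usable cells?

Yes. The aneuploid fraction on a slide reflects the abnormal cells present at the start, new segregation errors, and how well the abnormal cells multiply. A high count can therefore build up over long culture, or arise quickly when conditions change.

One such change is a new source of CHIR99021, which can leave half or more of rat ES cells aneuploid within a few passages despite normal growth. A proposed switch is the occasion for dividing one vial between old and new products and karyotyping both.

Here, however, one lot is used throughout, and it keeps other stocks stable. There is no change of source to test, and buying elsewhere would only replace a proven reagent with an untried one. What distinguishes this culture is its long history, so the remedy is to go back in that history.

Thaw passage 12 into the same medium, prepare routine spreads, and divide the number of euploid metaphases by the total scored. Expect roughly a sixth to a third to be aneuploid even in good conditions. Use the stock if it meets your injection threshold, and otherwise subclone and choose a suitable clone. Keep the present supplier.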